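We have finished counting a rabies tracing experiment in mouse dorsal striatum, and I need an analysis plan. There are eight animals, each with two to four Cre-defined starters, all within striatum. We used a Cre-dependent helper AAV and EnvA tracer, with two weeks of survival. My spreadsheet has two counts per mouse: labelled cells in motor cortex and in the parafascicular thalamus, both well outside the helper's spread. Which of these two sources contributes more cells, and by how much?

You can compare the two columns as they stand. Sparse tracing does need a background correction when the question involves cells around the injection, where helper leak without Cre can admit tracer and mimic inputs. Those cells apparently lack enough glycoprotein to label distant partners. Both of your regions lie outside the helper's reach, and no striatal count enters your comparison, so there is nothing local to subtract.

For each mouse, calculate the cortical share as cortex/(cortex + thalamus). Plot all eight values with their underlying counts, so readers can see which rest on few cells. Report the mean share and a 95% interval from resampling whole mice. An interval entirely above one half favours cortex, and one entirely below favours thalamus, although with eight animals it is approximate.

Check that both regions were sampled at the same section spacing, and treat the mouse as the replicate. Word your conclusion in terms of labelled neurons, since the tracer may cross the two pathways with different efficiency and cell numbers do not measure synaptic strength.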